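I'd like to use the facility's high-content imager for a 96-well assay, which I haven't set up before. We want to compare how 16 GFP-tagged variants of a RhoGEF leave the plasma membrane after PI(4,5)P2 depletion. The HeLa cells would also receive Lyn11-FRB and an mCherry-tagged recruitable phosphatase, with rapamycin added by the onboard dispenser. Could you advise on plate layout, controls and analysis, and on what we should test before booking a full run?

I'd start with a pilot plate using wild-type RhoGEF, since the speed of its response decides how many wells you can image together. Depletion usually takes under a minute or two, so plan to dispense and image well by well unless release proves slow.

For the full run, use the inner 60 wells of a black, glass-bottom plate, with PBS around the edge. Sixteen variants in scattered triplicates take 48 wells. The other 12 allow duplicates of six controls: wild type with active enzyme, dead enzyme or DMSO, the PLCδ1 PH-GFP sensor with active or dead enzyme, and GFP-CAAX, which should stay put. Repeat on three days with shuffled positions, then confirm interesting variants with their own dead-enzyme controls.

Seed about 8,000 cells per well, transfect the next day with 100 ng total DNA, initially 1:1:1, and image 18 to 24 hours later. Use confocal mode at 40x and 37 °C, with humidity and either CO2 or HEPES-buffered imaging medium. Take a 30-second baseline, add 50 µl of 4x rapamycin to 150 µl for 1 µM final, and image every 10 seconds for four minutes. That makes nearly five hours per plate. If you only need the extent of release, before and after images are much faster.

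For analysis, segment with a far-red membrane stain and measure each cell's background-subtracted membrane to cytosol GFP ratio. Apply the same expression and mCherry recruitment gates throughout. Report starting enrichment, fractional loss and half-time, with days as your replicates, and flag variants with too little initial rim to fit.

In the pilot, check mixing with a dye, focus stability during dispensing, bleaching, and whether you get about 30 usable cells per well. Compare identical wells at the start and end of a full-length session. Ask the facility about disposable tips or line cleaning, because rapamycin sticks to tubing and can contaminate vehicle wells.

Also compare unnormalized starting ratios with and without Lyn11-FRB, using free GFP as the floor. The anchor may weaken some proteins' rims, which both dead-enzyme controls and baseline normalization would hide. If it does, try less anchor and confirm that the sensor still releases. Before calling a variant PI(4,5)P2 independent, retest it without the anchor, expressing active or inactive 5-phosphatase IV overnight.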